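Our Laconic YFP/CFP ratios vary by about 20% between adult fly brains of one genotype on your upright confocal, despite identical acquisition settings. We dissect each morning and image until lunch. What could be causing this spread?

My best bet is differing time since dissection, because explanted brains drift in lactate as their fuel and oxygen supply change. Plot your existing ratios against time since dissection, imaging order, depth and donor brightness to separate these causes.

- A trend with waiting time suggests metabolic drift. Stagger dissections, allow a fixed ten minutes to settle, and use fresh saline with constant sugar, pH and temperature, ideally perfused.
- A trend with depth suggests scattering, which affects CFP more than YFP. Mount brains in the same orientation and measure the same region at the same depth.
- A trend with brightness suggests background or saturation. Subtract background from each channel before dividing, exclude saturated pixels, and check autofluorescence in a brain without the sensor.
- A trend with imaging order alone suggests instrument warm-up or changing feeding state. Warm up the lasers for an hour, and match age, sex and food access.

Tomorrow, image three brains immediately and again after an hour, with a stable fluorescent reference at both times. If only the brains change, fix the timing first. For resting comparisons, you can also put each brain straight into ice-cold 4% paraformaldehyde for a set 30 to 45 minutes and image later, since relative differences can survive fixation. The response may shrink, so check that 40 mM lactate before fixation still lowers YFP/CFP in your region.

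If the spread persists in live brains, finish each recording with saturating lactate and normalise to that plateau. Agreement between plateaus despite different baselines suggests real biological variation, so interleave your groups and treat each brain as one replicate.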